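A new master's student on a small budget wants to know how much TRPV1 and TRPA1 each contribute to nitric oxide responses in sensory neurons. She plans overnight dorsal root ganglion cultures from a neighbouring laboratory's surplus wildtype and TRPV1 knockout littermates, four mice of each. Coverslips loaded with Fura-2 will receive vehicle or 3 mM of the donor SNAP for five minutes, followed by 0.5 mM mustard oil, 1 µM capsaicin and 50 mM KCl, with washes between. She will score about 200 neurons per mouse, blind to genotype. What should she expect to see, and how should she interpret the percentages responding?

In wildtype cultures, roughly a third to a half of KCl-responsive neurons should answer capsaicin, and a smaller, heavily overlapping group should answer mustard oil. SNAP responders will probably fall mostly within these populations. The knockout should lose capsaicin responses, but predicting its SNAP responses means asking whether lifelong absence of a channel equals switching it off for minutes. No general principle settles that. Experimental evidence suggests that it may not: blocking TRPV1 leaves most of the slow, TRPA1-mediated response, whereas deleting it can leave only about one neuron in a hundred responding. A high dose of mustard oil still activates the knockout cells and so hides the deficit. TRPV1 may help maintain TRPA1 function, although that is untested. The observation itself has slender support, with mixed results from other laboratories and agonists.

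Her first littermate pair should therefore test it, comparing knockout coverslips with wildtype ones given 1 µM BCTC to block TRPV1. For the contributions themselves, she should use wildtype cells treated with BCTC, the TRPA1 antagonist AP-18 at 100 µM, or both, starting three minutes before SNAP. The genotype difference should be reported separately as the total effect of deletion, which may include TRPA1's share.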